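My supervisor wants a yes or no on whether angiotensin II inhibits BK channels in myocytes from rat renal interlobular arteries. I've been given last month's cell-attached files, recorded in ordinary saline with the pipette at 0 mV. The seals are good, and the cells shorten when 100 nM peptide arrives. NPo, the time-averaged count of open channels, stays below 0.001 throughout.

I can't answer no from these files. The channels start nearly silent, and angiotensin II releases calcium that would work against any inhibition. BAPTA is tempting, but the route to the inhibitory metabolite 20-HETE involves phospholipase A2, whose cytosolic form requires calcium. I might lose the response along with the transient.

So I'll repeat the recordings with calcium already elevated. My bath will contain 1.8 mM CaCl2, and 1 µM ionomycin will go in first and stay in. I expect roughly ten times the activity, which is still sparse, so I'll record until adjacent segments match. Then I'll apply 100 nM angiotensin II and take 1 − NPo(peptide with ionomycin)/NPo(ionomycin plateau) as the fraction inhibited.

The precedent is small, so I want my own checks. Imaging should show no extra calcium rise, unitary currents should hold steady, and vehicle should leave the plateau intact. Pretreatment with 1 µM losartan should largely prevent the fall, judged against its own plateau. Any yes will apply to elevated calcium, since normally the peptide may just keep BK channels from activating.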